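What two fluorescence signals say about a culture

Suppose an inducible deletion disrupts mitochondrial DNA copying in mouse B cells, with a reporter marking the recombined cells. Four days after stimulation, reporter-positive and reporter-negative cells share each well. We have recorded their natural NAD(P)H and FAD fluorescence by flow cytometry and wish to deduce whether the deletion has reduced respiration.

Let N and F be median NAD(P)H and FAD intensities, and define R = F/(N+F). NADH fluoresces, whereas its oxidized form does not. Abruptly stopping respiration therefore raises N and lowers R.

However, N reflects both pool size and the fraction reduced, and it normally grows during activation. Write the control signal as N₀ + G, the resting value plus that gain. Chronically defective cells can miss nearly all of G. With similar F, their ratio approaches F/(N₀+F), which exceeds the control's F/(N₀+G+F). Thus the cells respiring less can have the higher ratio.

Baseline R is consequently ambiguous. Yet blocking respiration should raise N only where respiration was consuming NADH, which leads to this procedure.

1. Establish N₀ and G from resting and activated cells of each genotype. Match surface-marker subsets, using reporter-negative neighbors as internal controls.
2. Because fuel affects N, equilibrate aliquots with and without glucose for 45–60 minutes. Keep acquisition temperature constant.
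3. Excite at 355 nm, collecting N at 450/50 and F at 560/40. Exclude reporter and antibody interference, and report N, F and R.
4. Make the decisive test by recording a baseline, adding oligomycin titrated around 10 µM, and reading to a plateau. High R with nearly unchanged N suggests defective respiration.
5. Add about 5 µM FCCP, which should undo the rise in controls. If rotenone and antimycin A follow, at 1 µM each, read repeatedly because mutants can briefly overshoot.
6. Give a separate starved aliquot 10 mM glucose. Rising N and falling R demonstrate glucose use.
7. Verify the defect by oxygen consumption, since R cannot rank genotypes.

The missing gain rests on limited mouse B cell evidence, and laboratories disagree, so check its size in your controls. Separating NADH from NADPH, or pool shrinkage from oxidation, requires biochemical assays.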